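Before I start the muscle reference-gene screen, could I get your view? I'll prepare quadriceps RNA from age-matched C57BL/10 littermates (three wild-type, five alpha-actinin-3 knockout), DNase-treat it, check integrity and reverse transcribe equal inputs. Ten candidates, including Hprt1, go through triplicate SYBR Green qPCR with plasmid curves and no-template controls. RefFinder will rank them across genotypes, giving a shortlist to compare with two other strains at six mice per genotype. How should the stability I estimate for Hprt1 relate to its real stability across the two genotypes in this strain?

RefFinder combines four rankings. BestKeeper looks at the spread of each gene's Cq values, geNorm and the comparative delta-Ct method look at how constant its ratios to the other candidates are, and NormFinder estimates its variation after allowing for sample-wide differences. As RefFinder runs them, your eight mice form one pool, so a genotype effect on Hprt1 appears as extra scatter and counts against it.

That makes me wonder whether having five knockouts and three wild types could hide such an effect, since the pooled mean sits nearer the knockouts. The variance contributed by a difference between two groups scales with the product of their proportions. With four and four, that is 0.25, and with three and five it is about 0.23. So the genotype contribution shrinks by about 6% in variance, or 3% in standard deviation. A full one-cycle difference would contribute about 0.48 cycles of spread instead of 0.50. That is negligible, and every candidate gets the same weighting. You would need a far more lopsided split to conceal a meaningful shift.

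The rest of the design supports a fair estimate. Age-matched littermates limit unrelated biological differences, intact DNase-treated RNA at equal input limits technical ones, and the plasmid curves will show whether the assays amplify comparably.

So I would expect your estimate to reflect the real stability of Hprt1 across these genotypes reasonably well, with no appreciable bias from the unequal groups. If it is steady, it should score well, and if it shifts substantially with genotype, it should score worse. With eight animals, closely matched genes may trade places, which is fine for making a shortlist. Go ahead with the mice you have and carry the best few candidates into the other two strains.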